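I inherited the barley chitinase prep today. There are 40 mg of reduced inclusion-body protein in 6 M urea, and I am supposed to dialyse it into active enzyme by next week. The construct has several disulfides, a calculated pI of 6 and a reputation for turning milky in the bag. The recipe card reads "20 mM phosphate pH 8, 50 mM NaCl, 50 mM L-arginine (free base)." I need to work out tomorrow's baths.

The words "free base" stand out. That much will drive this phosphate to pH 10 or slightly above, so the card's 8 may describe only the starting buffer. If I tidy the pH afterwards, I could lose the very alkalinity that keeps the bag clear.

I'll set the phosphate, add arginine last and split it, leaving one bath alone and returning the other to 8 with HCl. The effect is far from proven, so each gets only a small bag, kept cold. Total activity, assayed at one pH, will decide where the rest goes.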